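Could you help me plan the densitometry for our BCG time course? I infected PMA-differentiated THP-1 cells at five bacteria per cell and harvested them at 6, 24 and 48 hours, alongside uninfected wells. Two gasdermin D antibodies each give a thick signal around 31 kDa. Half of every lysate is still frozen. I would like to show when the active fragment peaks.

Signals like yours arise when gasdermin D is cut, and mycobacterial infection of THP-1 cells can yield two products at 30–32 kDa. Different antibodies can detect both, although only one matches the pore-forming fragment. Their sum could peak at the wrong time.

Rerun your lysates on a 12% Bis-Tris gel beside lysate from THP-1 cells given LPS followed by nigericin. Run far and expose briefly. Plot band/actin over time for only the band level with that control's fragment. It is probably the upper one, but evidence is sparse, so trust your control.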